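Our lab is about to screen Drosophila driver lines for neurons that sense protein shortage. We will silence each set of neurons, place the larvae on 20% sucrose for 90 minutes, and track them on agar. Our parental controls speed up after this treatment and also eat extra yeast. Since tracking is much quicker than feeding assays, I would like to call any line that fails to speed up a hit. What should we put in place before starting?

The standard shortcut is to confirm protein appetite once and let speed stand in for it, but here that could give you a collection of thirst neurons. Your solution is 200 g/L divided by 342 g/mol, or 0.58 M, and it draws water from larvae. Expect them to drink about twice as much as fed animals. Establish what drives each behavior before you screen.

1. Hold parental larvae on standard food, sucrose alone or water-soaked paper for 90 minutes. Both deprived groups should crawl faster and straighter, so tracks cannot identify the need. Stagger the batches, because deaths begin after more than five hours on sucrose.

2. Assay water and yeast consumption. Both deprived groups should take extra yeast, with extra drinking confined to the sucrose group. Standard food is a poor substitute for yeast here, since these larvae lose interest in sugar.

3. Give most of your effort to the rescue. Transfer sucrose-treated larvae to water for 15 minutes, then track them against fed larvae and larvae kept on sucrose. Expect roughly fed speeds despite the continuing lack of protein. That implicates water balance, although any residual difference may be nutritional. Starved larvae should recover after 15 minutes of refeeding. Fix a short rinse time, since a line left soaking could become a false hit.

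4. Mix 20% sucrose into complete food. Yeast intake should remain normal, linking that appetite to absent protein.

5. Include sucralose at similar osmolarity. It should raise speed too, but count this only as support, since it also starves the larvae.

Call protein-sensing candidates from yeast intake, and give that readout its own rescue test. Until a speed hit has been through these controls, describe it as possibly affecting thirst, hunger or both. Water loss is inferred in this design, and hemolymph glucose also rises, so nutritional contributions remain possible.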